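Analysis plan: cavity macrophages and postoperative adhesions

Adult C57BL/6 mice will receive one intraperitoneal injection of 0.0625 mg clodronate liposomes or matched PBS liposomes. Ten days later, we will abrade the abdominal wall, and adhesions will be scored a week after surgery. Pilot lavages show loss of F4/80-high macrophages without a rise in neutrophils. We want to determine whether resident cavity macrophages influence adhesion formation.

The primary contrast will be interpreted as an effect of macrophage depletion across several tissues. Even at this dose, liposomes drain into blood and remove most Kupffer cells within a day. Monocytes then refill the liver, so normal endpoint counts cannot establish that it was spared.

Separate cohorts from both arms will provide lavage, liver and omentum at 24 hours, at surgery and at scoring. Kupffer cells will be gated as F4/80-high and CD11b-intermediate, regardless of TIM4. We will report their total number and TIM4-positive fraction. Because new arrivals initially lack TIM4, restored totals with a lower fraction will be classified as replacement. Omental macrophages will be separated by CD102 before TIM4 is compared. Evidence for their partial depletion is indirect, so the early counts will test it.

Attribution to cavity macrophages will require rescue. An additional depleted group will receive 100,000–200,000 purified congenic cavity macrophages on day eight. We will locate the donor cells, since entry into the omentum would qualify that attribution. Whether Kupffer cell replacement itself affects healing is unknown.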